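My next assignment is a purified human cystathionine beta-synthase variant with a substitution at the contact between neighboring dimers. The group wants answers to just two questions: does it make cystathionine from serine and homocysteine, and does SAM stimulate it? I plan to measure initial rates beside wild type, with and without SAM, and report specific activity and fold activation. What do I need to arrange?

The position of the substitution makes me pause, because P422L can have normal activity and activation while showing no filaments on ligand-free cryo-EM grids. That would matter if I were using rates to infer assembly or to choose helical processing, and I would then want images of both proteins. But I am being asked only about catalysis and the SAM response. The assay measures both directly, and CBS dimers can do both without forming filaments.

The effort belongs in getting sound rates.

First, I'll measure both protein concentrations by the same method and dilute the enzymes into the same assay buffer, with the same amount of pyridoxal phosphate. I'll keep the stocks cold and use fresh homocysteine and a fresh SAM aliquot.

Next, I'll run a short time course at two enzyme concentrations. I need a window in which product rises linearly with time and in proportion to enzyme, including in the faster reactions containing SAM.

Then I'll set up replicate reactions for each protein with no SAM and with a saturating amount, holding substrates, pH and temperature constant. The reactions without SAM will get an equal volume of its solvent, and each condition will have a blank without enzyme.

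I'll quench within the linear window and quantify cystathionine by LC-MS against standards. Specific activity is blank-corrected product divided by reaction time and enzyme mass. Fold activation is specific activity with SAM divided by specific activity without it.

Finally, I'll report both absolute rates and their spread alongside the ratio, since a high basal rate can shrink the fold activation of a fully active enzyme. My conclusions will be about catalysis and stimulation.

That covers both questions, so I'll order the reagents and run the assays as planned.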